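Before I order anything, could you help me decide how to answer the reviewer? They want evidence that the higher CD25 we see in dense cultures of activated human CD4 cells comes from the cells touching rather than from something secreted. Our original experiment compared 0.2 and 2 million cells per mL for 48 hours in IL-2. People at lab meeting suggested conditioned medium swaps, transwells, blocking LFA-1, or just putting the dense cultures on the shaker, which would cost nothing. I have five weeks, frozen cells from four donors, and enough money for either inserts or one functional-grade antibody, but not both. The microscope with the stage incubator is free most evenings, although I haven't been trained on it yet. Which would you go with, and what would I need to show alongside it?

Buy the inserts, with 0.4 µm pores, because they test the reviewer's question most directly. LFA-1 blockade tests just one adhesion pathway and also alters signalling. Shaking changes contact, local cytokine gradients and oxygenation together, so it can't separate the explanations. It can also lower CD25 on activated CD4 cells despite added IL-2, so a drop wouldn't prove contact. That varies between labs, so if you add a shaken arm, check both densities shaken and static in identical plates.

Dye-label a small responder population and culture it alone, mixed with dense autologous cells, or across the membrane from them. Put responders in the lower well throughout, and match total volume, IL-2 and, in the two dense arms, total cell number. Include your original two densities. Higher responder CD25 only in the mixed arm supports contact, whereas a rise across the membrane indicates a soluble factor.

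Alongside that, run the nearly free medium swap, giving sparse cells filtered dense-culture medium mixed 1:1 with fresh, with sparse-culture medium as the control and IL-2 replenished equally. Show CD25 median fluorescence on live singlets at 48 hours, paired by donor, with viability and counts. Ordinary phase-contrast photographs will document clustering, so skip the live imaging.

Pilot one donor as soon as the inserts arrive, run all four in weeks three and four, and keep week five for repeats. Word a positive result as requiring "contact or close proximity", since inserts can't exclude very short-range cytokine delivery.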